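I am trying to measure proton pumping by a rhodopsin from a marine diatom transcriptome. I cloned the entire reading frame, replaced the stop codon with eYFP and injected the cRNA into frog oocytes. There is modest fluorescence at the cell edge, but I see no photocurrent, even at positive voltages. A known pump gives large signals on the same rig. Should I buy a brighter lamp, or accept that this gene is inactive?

The detail that stands out is that eYFP replaces your stop codon. A tag placed directly on the C terminus can leave a perfectly good pump without measurable current, even when the cell edge glows. Small epitopes can do it too. Your full reading frame may also include an algal targeting peptide that hampers surface delivery. Hold off on the lamp and address both possibilities.

First, restore the stop codon to obtain untagged protein. This checks the tag, although weak delivery could still hide activity.

Second, delete any predicted N-terminal targeting peptide and assemble a new fusion. Start with amino acids 1–105 of the rat gastric H+/K+-ATPase β-subunit and the first ten of Coccomyxa rhodopsin. Follow these with your shortened protein, the Kir2.1 Golgi trafficking signal, eYFP and finally the Kir2.1 ER export signal. Make sure the trafficking signal lies between rhodopsin and eYFP.

Third, divide each oocyte batch among these two, your original and the known pump. Give each cell about 30 ng of cRNA, keep it at 16°C in 1 µM all-trans-retinal for two to three days, and measure light responses between −120 and +30 mV. Recovery with the stop codon alone points to the tag. A brighter surface and more current with the leader point to delivery.

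Finally, verify any current by exchanging sodium for N-methyl-D-glucamine and chloride for aspartate. Proton pumping should persist and remain outward over about pH 5.6–8.8, declining in acidic baths and at negative potentials. If it reverses, resequence, because one change at the conserved helix III arginine can create a proton channel.

Treat this layout as a first attempt, since it comes from essentially one pump and nobody has settled whether the insert acts by spacing or trafficking. Your gene remains unclassified for now, and silence throughout would call for a different assay using untagged protein.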